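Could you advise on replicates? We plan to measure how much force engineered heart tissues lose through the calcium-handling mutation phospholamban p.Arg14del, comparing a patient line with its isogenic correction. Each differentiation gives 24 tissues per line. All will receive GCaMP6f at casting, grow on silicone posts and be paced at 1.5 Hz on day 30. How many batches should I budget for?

Genetic background would be the usual worry, but your isogenic control covers that. What affects the budget more is that every specimen will live with a probe inside the machinery under test. When a label alters its host, replication only makes the altered value more precise. Plant mitochondria stained with MitoTracker Red, for instance, can look too long, possibly through changed membrane voltage, however well the batches agree.

Your shared label is GCaMP6f, and its effects don't cancel. In this model it strengthens mutants, probably by buffering harmful calcium, while slightly weakening controls. A roughly 50% deficit can shrink to about 20%, although the size may differ in your patient's cells. You would be budgeting to measure a partly treated disease.

So base the replicate count on sensor-free tissues, and treat GCaMP6f as an intervention in both genotypes. Allocate eight tissues per line to no vector, eight to empty vector and eight to sensor, at matched vector doses. Pilot that layout across independent differentiations. Then use the batch-to-batch spread of the untransduced mutant-to-control force ratio to decide how many batches you need.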